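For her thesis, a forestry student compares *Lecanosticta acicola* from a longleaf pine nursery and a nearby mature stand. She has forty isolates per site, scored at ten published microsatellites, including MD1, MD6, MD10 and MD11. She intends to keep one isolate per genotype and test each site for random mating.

**1. How many independent loci does she have?**

She has eight at most. MD1 contains MD11, and MD6 overlaps MD10, according to one reference assembly.

**2. What could go wrong with all ten?**

Overlapping markers pass to offspring together, raising the association statistic r̄d. A randomly mating population could appear clonal, even with duplicate isolates removed.

**3. What should she do instead?**

She should drop the less reliable member of each pair, reassign genotypes, and then clone-correct. Next she runs poppr's `ia` with 999 permutations per site, checking that the opposite marker choices give the same answer.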